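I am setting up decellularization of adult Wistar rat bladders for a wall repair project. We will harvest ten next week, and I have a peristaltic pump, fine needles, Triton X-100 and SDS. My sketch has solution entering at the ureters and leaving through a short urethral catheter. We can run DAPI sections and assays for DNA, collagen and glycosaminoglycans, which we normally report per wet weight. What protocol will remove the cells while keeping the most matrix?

The most valuable change is to drop the catheter and make the outlet by removing the apex. A bladder draining through its urethra fills up, and the stretch does not improve cleaning. You should expect two to three times the leftover DNA, a thinner wall, and only half or less of the collagen and glycosaminoglycans. Open drainage keeps those components close to native levels, and repair patches do not need a closed organ.

1. Harvest each bladder with both ureters. Reserve some as native controls.
2. Freeze at −80°C for at least 24 hours, then thaw at room temperature.
3. Cut off the apex.
4. Attach both ureters to the pump with 26-gauge needles. Put nothing on the outlet that adds backpressure.
5. Start at 3 ml/min. Liquid should cross the lumen and run straight out. Whenever you see swelling or pooling, unblock or widen the cut.
6. Deliver 1% Triton X-100 for 6 hours, deionized water for 1 hour, and 1% SDS for 2 hours.
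7. Finish with 24 hours of deionized water.

This recipe rests on limited evidence at one flow rate, so process a few bladders first. Run all your assays alongside the controls and measure wall thickness. You want no visible nuclear material, with matrix content and thickness near native.

If you find nuclei in a thin wall, inspect the drainage before adding detergent time. Once flow is free, use the shortest SDS exposure that clears them. Trading an SDS hour for Triton is likely to leave more DNA without sparing matrix.

Also dry some samples, because the usual DNA limit of 50 ng/mg refers to dry tissue. Divide wet-weight content by (1 − water fraction). At 80% water, that multiplies your figure by five, so you may still need a nuclease treatment. Test a scaffold extract for cytotoxicity before adding cells.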